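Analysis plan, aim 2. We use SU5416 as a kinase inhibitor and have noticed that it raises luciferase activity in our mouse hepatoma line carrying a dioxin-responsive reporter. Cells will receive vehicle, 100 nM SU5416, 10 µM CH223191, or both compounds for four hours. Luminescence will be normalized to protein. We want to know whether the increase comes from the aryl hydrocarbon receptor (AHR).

We expect the combination to read close to SU5416 alone and far above vehicle. The hundredfold excess is misleading because CH223191 blocks some ligands much better than others, and SU5416 largely escapes it while still acting through AHR. SU5416 is also potent enough that 100 nM may be saturating.

We will calculate the retained fraction as (combination − antagonist alone) / (SU5416 alone − vehicle) and report its confidence interval. Our planning guess is 80 to 100%.

The evidence for this resistance is narrow and reports from other labs are mixed, so we will check it in our line. We will titrate CH223191 against 100 nM SU5416, with 1 nM TCDD in parallel, and then titrate SU5416 to below its EC50 with and without 10 µM antagonist. Inhibition confined to low doses will suggest competition. Little shift anywhere, with TCDD blocked, will suggest ligand selectivity. Unblocked TCDD will prompt troubleshooting.

If blockade is weak, our conclusion will rest on comparing AHR-deficient with receptor-restored cells, with confirmation in cells lacking its partner ARNT.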